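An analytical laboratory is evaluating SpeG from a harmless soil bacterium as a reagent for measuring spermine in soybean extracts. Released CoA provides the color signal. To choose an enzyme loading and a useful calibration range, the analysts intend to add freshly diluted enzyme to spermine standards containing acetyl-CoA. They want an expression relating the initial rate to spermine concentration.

Keep spermine in all enzyme dilutions, pre-incubate with each standard, and trigger the reaction with acetyl-CoA. The reason follows from the rate law.

For enzyme concentration E and spermine concentration S, write v = kcat·E·Sⁿ/(Kⁿ + Sⁿ), where K is the half-saturating concentration. Treating kcat, K and n as constants assumes a reproducible enzyme state. However, spermine also occupies an allosteric site in SpeG, so all three can depend on prior exposure.

Suppose that starting with polyamine-free enzyme divides kcat by a and multiplies K by b. The apparent efficiency becomes (kcat/a)/(bK) = (kcat/K)/(ab). Each factor can be several tens, so their product can reach the order of a thousand.

Well below K, the rate is proportional to Sⁿ. Primed enzyme with n = 1 therefore gives a linear calibration, whereas unprimed enzyme with n above 1 gives a curved one. S must include carryover, which is 10 µM from a 40× stock containing 0.4 mM spermine.

This algebra does not establish a mechanism or guarantee the effect in another homolog. Lengthen pre-incubation until rates settle, and estimate a and b from assays differing only in priming.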